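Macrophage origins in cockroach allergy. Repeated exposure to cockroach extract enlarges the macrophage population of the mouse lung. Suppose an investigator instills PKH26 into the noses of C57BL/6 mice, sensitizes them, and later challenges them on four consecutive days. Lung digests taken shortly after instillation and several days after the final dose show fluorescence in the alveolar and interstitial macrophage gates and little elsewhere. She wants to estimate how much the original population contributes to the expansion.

Her samples omit the period when the dye is most likely to mislead. During allergen challenge, dendritic cells can become briefly fluorescent and be mistaken for resident macrophages, although monocytes and granulocytes remain dark.

She should therefore collect three or four labeled, allergen-exposed mice a day after the first challenge, and another group around the last. Labeled saline mice provide the comparison, and an exposed mouse without dye sets the threshold. Before examining PKH26, she separates dendritic cells from macrophages using CD64 and MerTK, and also gates monocytes, eosinophils and neutrophils. For every population she records the positive count and divides it by the gate total.

The label passes if non-macrophages resemble controls on both days. Otherwise, her estimate must survive tighter dendritic cell exclusion and have support beyond the dye. Evidence for this uptake comes from dust mite exposure, so its size and timing here must be measured.

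Early fluorescence in the interstitial gate is compatible with successful labeling. Each compartment is simply judged against its own starting fraction.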